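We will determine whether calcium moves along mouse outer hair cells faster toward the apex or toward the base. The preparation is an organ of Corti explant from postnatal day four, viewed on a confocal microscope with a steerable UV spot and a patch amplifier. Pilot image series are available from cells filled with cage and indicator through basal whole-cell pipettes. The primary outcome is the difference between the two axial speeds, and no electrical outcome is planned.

All primary speed estimates will come from intact, unpatched cells loaded with AM esters. Whole-cell loading would define concentrations, but it washes out native buffers while replenishing unphotolyzed NP-EGTA, which binds calcium. This can slow spread roughly threefold and make one direction look about twice as fast as the other, mimicking our primary outcome. The pilot series will therefore be excluded from that estimate.

**Loading.** NP-EGTA AM and Fluo-4 AM will be stocked at 4 mM in DMSO. Immediately before use, each will be diluted to 20 µM in DMEM with 250 µM sulfinpyrazone to limit dye extrusion. Explants will receive 40 minutes at 37°C and three L-15 rinses, followed at once by confocal imaging at room temperature.

**Stimulation.** Every batch will contribute both apical and basal flashes. The spot will be about 5 µm wide. Exposure will begin near 5 ms and increase only until the opposite end responds measurably.

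**Estimation.** Each pixel will be expressed as (F − F₀)/F₀, where F₀ is its preflash mean, and plotted by axial position and time. Each cell's speed will be the slope of distance against half-rise time. Since intracellular concentrations will be unknown, directions will be compared within batches at similar response amplitudes.

**Quality checks.** Plateaus that lengthen with response size will be treated as possible indicator saturation and prompt a weaker flash. Passive diffusion should keep the spatial maximum at the flash site, so delayed maxima elsewhere will be flagged as possible store release.

**Interpretation.** We will report the difference with its uncertainty, allowing that a small true asymmetry may exist and that esters also add buffering. The proposed calcium sink at the pipette is an inference from limited evidence. Any directional difference in the pilot series will be accepted only if it also appears in intact cells.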